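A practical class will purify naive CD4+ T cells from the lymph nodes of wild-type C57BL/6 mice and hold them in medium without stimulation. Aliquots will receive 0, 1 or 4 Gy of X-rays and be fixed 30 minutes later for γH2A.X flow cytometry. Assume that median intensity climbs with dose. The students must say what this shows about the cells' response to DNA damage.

Every tube holds resting cells with intact Apex1, so the groups differ only in radiation dose.

**1. When can a weaker γH2A.X signal mislead?**

It can mislead when proliferating Apex1-deleted T cells are compared with wild-type cells in mouse lymph nodes. The healthy cells stain strongly, and knockouts can stain less despite having more abasic sites. Labs differ on the direction, so that experiment calls for a local check and direct lesion counts.

**2. Does that concern apply to this class?**

No. None of these cells is dividing or missing the enzyme. The untreated baseline is low, and X-rays produce strand breaks that trigger H2A.X phosphorylation within minutes. Detecting that response is a standard use of the stain.

**3. How should the students analyze and report the data?**

They should gate on live, single CD4+ cells acquired with identical settings. For each mouse, they subtract the 0 Gy median from each irradiated median and plot the difference against dose. They should conclude that irradiation caused a dose-dependent DNA damage response.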